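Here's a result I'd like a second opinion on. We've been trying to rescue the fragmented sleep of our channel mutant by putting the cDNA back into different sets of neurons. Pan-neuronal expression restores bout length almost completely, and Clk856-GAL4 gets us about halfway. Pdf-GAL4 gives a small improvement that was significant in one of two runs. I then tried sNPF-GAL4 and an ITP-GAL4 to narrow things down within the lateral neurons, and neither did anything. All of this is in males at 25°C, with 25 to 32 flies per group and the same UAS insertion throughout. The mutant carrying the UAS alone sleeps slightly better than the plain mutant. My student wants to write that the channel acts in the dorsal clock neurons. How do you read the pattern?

The pattern supports a role in clock neurons, but "dorsal" is premature. Clk856 covers both lateral and dorsal groups, and the negative drivers could be too weak or cover too few of the relevant cells. sNPF-GAL4 can miss most sNPF-containing s-LNvs and LNds, though lines may differ. Partial rescue suggests either additional neurons or insufficient expression.

- First, compare every rescue with the mutant carrying UAS alone, since it may be leaky, and include driver-only mutants. Analyze both Pdf runs together, with run as a factor.
- Cross both negative drivers to GFP and count labeled lateral neurons in males, identifying them by PDF and Timeless staining around ZT20. If few are labeled, switch drivers.
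- Test DN1ps directly with Clk4.1M-GAL4 or R18H11-GAL4. Rescue would support your student, though failure wouldn't exclude other dorsal groups.
- Add Pdf-GAL80 to Clk856 to test whether rescue needs the PDF cells.

For now, I'd write that "expression in clock neurons partially restores sleep bout length."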